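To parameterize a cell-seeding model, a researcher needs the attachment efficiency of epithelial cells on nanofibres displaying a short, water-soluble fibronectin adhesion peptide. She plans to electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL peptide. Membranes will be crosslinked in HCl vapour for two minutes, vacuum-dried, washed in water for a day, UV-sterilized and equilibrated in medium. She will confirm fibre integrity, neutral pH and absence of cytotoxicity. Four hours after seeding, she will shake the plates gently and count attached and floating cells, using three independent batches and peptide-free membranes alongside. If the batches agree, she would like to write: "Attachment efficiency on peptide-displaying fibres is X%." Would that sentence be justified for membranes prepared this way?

The sentence requires both a reliable attachment count and accessible peptide on the fibres at seeding. Counting attached and floating cells across three batches addresses the first, while the planned checks cover fibre dissolution, residual acid and glutaraldehyde toxicity.

The second depends on what holds the peptide in place. At 100 µg/mL in 10% polymer, it makes up about 0.1% of the solids, and only part of that will be at the surface. Glutaraldehyde under HCl vapour crosslinks polyvinyl alcohol by forming acetals with its hydroxyl groups. Peptide capture would rely mainly on amines, which are protonated and poorly reactive in acid, and any simple imines formed beforehand can hydrolyse in water. Poly(acrylic acid) will not form amides under these conditions without activation, and electrostatic binding will weaken in medium. Stable fibres therefore do not imply anchored peptide.

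Physical trapping is also doubtful, because the fibres swell into a hydrogel. Even with diffusion slowed to 10⁻¹⁴ m²/s, over ten thousand times slower than in water, a short peptide would cross a 200 nm radius in seconds. A day of washing could remove most of the unbound peptide, and any that remained deeply trapped would be unavailable to cells.

Agreement between batches would not reveal this loss, since all three could lose peptide equally. A clear increase over peptide-free membranes would suggest retained activity, but the claim is not conditional on such an increase, and equal attachment could mean either absent or ineffective peptide. The model could thus receive a reproducible value for essentially bare fibres.

The sentence is not justified by this preparation and batch agreement alone. She should couple the peptide covalently after crosslinking and washing, for example through EDC/NHS activation of the acrylic acid groups, and confirm surface peptide on fully processed membranes before measuring X.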